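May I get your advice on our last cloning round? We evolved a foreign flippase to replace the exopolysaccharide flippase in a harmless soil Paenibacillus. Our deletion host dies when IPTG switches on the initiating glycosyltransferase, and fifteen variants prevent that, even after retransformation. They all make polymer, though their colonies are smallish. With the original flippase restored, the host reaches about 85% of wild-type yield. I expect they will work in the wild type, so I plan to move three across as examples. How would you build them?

Hits like yours appear whenever a mutation provides just enough activity to survive the induced pathway, so many may sit near that threshold. Later steps may also cap yield and conceal a larger difference in precursor supply. Neither explanation is proven, but your 85% came from a good flippase and cannot show that weak ones need only a little more capacity. Move all fifteen, and be prepared for most to fail.

First quantify their polymer per cell mass and inspect cell shape against wild type and your restored host. The small colonies are already a warning.

Next, take wild type, leave its initiating gene alone, and insert an IPTG-controlled native flippase elsewhere. Maintain IPTG to avoid selecting suppressors while swapping each variant into the original locus behind the existing promoter and ribosome-binding site. Include native and unevolved foreign controls. Plate tenfold dilutions, compare colony sizes, and divide counts without IPTG by counts with it. Where growth holds up, remove the inducible gene and recheck polymer. Give each background its own column in your results.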